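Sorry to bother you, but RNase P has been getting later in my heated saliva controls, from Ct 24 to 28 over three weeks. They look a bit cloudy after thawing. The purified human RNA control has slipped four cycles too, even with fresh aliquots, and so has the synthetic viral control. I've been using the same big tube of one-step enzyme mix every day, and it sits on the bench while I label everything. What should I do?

Replace the enzyme mix, which has most likely lost activity through repeated warming. The purified and synthetic controls slipped too, so the cause is something shared, and some cloudiness in thawed saliva is normal.

1. Run all three controls and a blank with the old mix and an unopened tube side by side, keeping everything else the same. If the new tube brings RNase P back to about 24 and restores the others, discard the old one.

2. Split the new mix into aliquots sized for one day and store them as the manufacturer directs, usually at minus 20 °C in a freezer without automatic defrost. Label everything first, then take the mix out and keep it in a cold block.

3. If the new mix is also late, try fresh primers, probes and water. After that, check the cycling programme and threshold, and try another instrument.

4. Review any samples tested during the drift. Four cycles is roughly a 16-fold loss in apparent template, so weak positives could have been missed. Hold further results until the controls recover, retest the negatives and inconclusives, and tell whoever signs off results if any were reported.

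From now on, plot the control Cts for each run and investigate any sustained shift of more than a cycle, so you catch this within days.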